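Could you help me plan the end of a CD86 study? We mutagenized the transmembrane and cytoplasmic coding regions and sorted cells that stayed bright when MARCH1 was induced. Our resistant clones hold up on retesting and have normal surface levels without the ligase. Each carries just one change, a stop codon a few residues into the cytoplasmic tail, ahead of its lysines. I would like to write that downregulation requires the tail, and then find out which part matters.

Go ahead with that conclusion. Resistance is ambiguous when it comes from transmembrane substitutions, because a new side chain can interfere even where the original was dispensable. Such cases call for replacing the whole helix. Your clones introduce no side chains and leave the helix intact, so they already test what happens when the region is gone.

Continue with ordinary mapping. Make progressively longer tails, change the lysines to arginine in the full-length protein, and compare each with wild type, with and without MARCH1. Then check whether ubiquitination tracks surface loss.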